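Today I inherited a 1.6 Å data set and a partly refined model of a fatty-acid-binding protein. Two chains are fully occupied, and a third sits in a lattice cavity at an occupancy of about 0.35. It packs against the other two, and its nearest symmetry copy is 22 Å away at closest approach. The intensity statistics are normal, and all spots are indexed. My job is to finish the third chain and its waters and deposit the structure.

Diffraction averages over many unit cells, so a molecule present in about a third of them appears at about a third of the normal density. That alone makes it faint without making it ambiguous.

The real trouble comes when such a molecule overlaps its own symmetry mate. Two images then share one volume, and it can be worth separating them in a temporary ordered supercell. Here the nearest copy is 22 Å away, so there is nothing to separate. A supercell would add model bias and no observations. I will build in the measured cell as usual.

First, I will confirm the space group and read the twinning tests, keeping the existing free-R flags.

Second, I will finish the two strong chains and their clear solvent, since better phases will help the weak region.

Third, I will lower the 2mFo−DFc contour around the third chain to roughly 0.5σ and work through it in Coot alongside the difference map. Noise matters at that level, so I will use an ordered chain as a guide and leave unsupported loops unbuilt.

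Fourth, I will refine in REFMAC5 with NCS restraints and one group occupancy for the whole chain. Occupancy and B factors are correlated, so I will compare its B factors with those of the residues it touches.

Fifth, I will add waters only where both density and hydrogen bonding support them. Those that depend on the third chain get its occupancy. The cavity contains solvent when the chain is absent, so I will not force every small peak into the protein.

After each round I will check geometry, rotamers, clashes and R-free, and calculate an omit map for any doubtful stretch. Once no interpretable difference density remains, I will deposit the model with the measured data and a remark explaining the partial occupancy.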